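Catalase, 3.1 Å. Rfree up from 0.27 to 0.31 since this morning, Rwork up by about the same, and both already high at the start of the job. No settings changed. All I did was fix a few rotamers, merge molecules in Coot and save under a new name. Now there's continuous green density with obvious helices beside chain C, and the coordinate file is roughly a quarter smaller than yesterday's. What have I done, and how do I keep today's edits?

You've almost certainly saved a model with one chain missing. Catalase is a tetramer, so losing a subunit explains the smaller file, the higher starting R factors and the green helices. You probably merged or saved the wrong molecule in Coot, and your edits should be recoverable.

1. Copy both coordinate files and the coot-backup directory somewhere safe, and leave Coot open if it's still running.
2. Load yesterday's model alongside the file you saved today, before refinement, and compare chains. The missing one, probably D, should fill the green density. Go by position, since merging can rename chains.
3. Use Copy Fragment on yesterday's model with the selection //D, or whichever chain it is.
4. Use Merge Molecules to add that fragment into today's edited model, then save that molecule under a new name.
5. Check the chain IDs and atom count against yesterday's, including every haem, any NADPH and the LINK records, as ligands may have separate chain IDs.
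6. Refine with the same MTZ and free flags, making sure any TLS and NCS selections still match. Rfree should return to about 0.27.

Any rotamers you fixed in the missing chain may survive in the open session or coot-backup, so take the chain from there if you can. Otherwise, only those few need redoing.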